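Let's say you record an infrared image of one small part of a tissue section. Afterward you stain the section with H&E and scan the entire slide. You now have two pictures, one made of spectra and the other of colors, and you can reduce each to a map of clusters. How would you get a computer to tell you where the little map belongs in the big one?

Mutual information, or MI, is attractive because you needn't say which spectral cluster matches which color. But it is equally willing to count tissue lying on glass as agreement. In this kind of search it tends to peak in large background areas, and giving background its own class doesn't stop that.

So tell the score the one thing you know, that background belongs with background. After matching pixel sizes, label background 0 in both pictures, using glass color in the scan and low integrated absorbance in the raw spectra. At each placement, call the fraction of pixels that are background in both b, and the fraction that are background in just one m. Now write down restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI still includes background, all logarithms share a base, and the final term vanishes when b is zero. Notice that tissue clusters remain free to pair however they like. This is a workable score, though we lack proof that changing the score alone beats MI. Use it together with clustering and a coarse-to-fine search, and set α to 0.25.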